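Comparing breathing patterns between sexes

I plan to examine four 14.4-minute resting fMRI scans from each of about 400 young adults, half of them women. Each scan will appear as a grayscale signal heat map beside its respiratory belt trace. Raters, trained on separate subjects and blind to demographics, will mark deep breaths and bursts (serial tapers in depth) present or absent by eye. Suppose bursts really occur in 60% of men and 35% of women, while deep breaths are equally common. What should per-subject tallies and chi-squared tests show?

The belt responds to expansion of the trunk, while the heat map shows widespread signal changes that follow altered ventilation and carbon dioxide. A deep breath gives one large excursion followed by a dark band, whereas bursts give repeated tapers with repeated bands. Belt slippage or head movement can imitate part of either picture, but rarely the whole sequence in both records. Sex differences in chest versus abdominal breathing could alter belt amplitude, but tapers are judged against neighbouring breaths, so they should remain visible in usable traces.

The main concern is that raters may draw the line differently for subtle or disorganized patterns. That would shift absolute prevalence, but if there were no true sex difference, blinded raters should give similar tallies for both sexes. With a real difference, their errors would mainly dilute it. As a rough illustration, 80% sensitivity and 90% specificity per subject would turn 60% and 35% into about 52% and 35%, still giving a chi-squared near 12. The gap would have to shrink from 25 points to about 10 to lose significance, which requires much poorer scoring than is likely from trained raters with nearly an hour of data per person.

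Counting each subject once, the tallies should therefore show bursts in about 120 of 200 men and 70 of 200 women. Against expected counts of 95 with bursts and 105 without in each sex, chi-squared is about 25 on one degree of freedom, with p around one in a million. Imperfect scoring may weaken this somewhat, but a clear male excess should remain. Deep breaths should occur in similar proportions in both sexes, with a small and most likely nonsignificant chi-squared.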